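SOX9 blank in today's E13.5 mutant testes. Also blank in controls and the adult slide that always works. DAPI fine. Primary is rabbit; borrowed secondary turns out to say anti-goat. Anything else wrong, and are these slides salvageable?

The anti-goat secondary explains all the blanks, since it won't detect a rabbit primary. Nothing else looks wrong, and the slides should be salvageable if they haven't dried out.

1. Soak the coverslips off in PBS without sliding them, then wash three times for 5 minutes.
2. Reblock for 30 minutes in 5% donkey serum.
3. Add donkey anti-rabbit at about 1:500 for an hour at room temperature. Avoid goat-raised secondaries, which leftover anti-goat could capture, and use a different fluorophore if possible.
4. Wash, add DAPI and remount.

Try the adult slide first, keeping the others in PBS at 4°C, and look for Sertoli cell nuclei. If the signal is weak, reapply the primary overnight at 4°C and repeat the secondary. Use fresh sections if that fails or the mountant won't release.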